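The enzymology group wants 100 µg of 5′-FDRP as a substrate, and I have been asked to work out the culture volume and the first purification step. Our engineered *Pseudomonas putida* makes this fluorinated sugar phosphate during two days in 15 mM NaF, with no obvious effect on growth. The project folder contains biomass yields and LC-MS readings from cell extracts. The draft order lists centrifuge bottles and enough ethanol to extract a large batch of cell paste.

If I size this batch from cell extracts, I may grow far too much and then purify the wrong fraction. I should expect most of the product in the broth. Its charge is no assurance of retention, because well-growing cultures can have fluoride-damaged membranes, and export is possible too.

The ratio is uncertain, so I will assay broth, wash, and cells from one small culture, correcting for spike recovery. If broth dominates, I will start purification from clarified supernatant. The volume I need is 100 µg divided by the product of its concentration there and my fractional purification yield.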